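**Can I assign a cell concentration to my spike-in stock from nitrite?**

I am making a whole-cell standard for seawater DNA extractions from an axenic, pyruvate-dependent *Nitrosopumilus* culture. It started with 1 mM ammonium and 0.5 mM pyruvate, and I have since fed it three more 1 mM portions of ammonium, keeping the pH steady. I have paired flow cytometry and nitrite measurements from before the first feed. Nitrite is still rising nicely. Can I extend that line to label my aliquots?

Your feeds contained ammonium alone, taking the pyruvate-to-ammonium ratio from 1:2 to 1:8. Pyruvate gets used up mopping up the peroxide these cells release, so the requirement follows the total ammonia oxidized. When it runs short, nitrite can accumulate with no new cells behind it. Your label would then be too high, and every extraction would appear less efficient than it was.

Add up all the ammonium and halve it. Your 4 mM calls for at least 2 mM pyruvate, so add the missing 1.5 mM and include it proportionally in future feeds. Run the cytometer now and over the following days to see whether growth responds. Check purity too, because bacteria thrive on pyruvate and would contaminate your standard.

Label the aliquots from a direct count at harvest. For rough planning until then, use your last measured density.

I am borrowing this ratio from *Nitrososphaera viennensis*, where the minimum has not been established. Test it in your strain by checking that cells gained per nitrite gained stays steady after each feed.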